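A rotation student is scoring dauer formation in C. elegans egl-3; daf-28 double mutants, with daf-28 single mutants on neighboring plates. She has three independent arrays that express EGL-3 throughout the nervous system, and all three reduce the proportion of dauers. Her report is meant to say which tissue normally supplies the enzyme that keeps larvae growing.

Dauer frequency reflects processed insulin, and processing requires only that enzyme and precursor meet, possibly after secretion. Hence even intestine without detectable substrate can match or exceed neuronal rescue. It follows that her arrays identify only a sufficient source.

She should express EGL-3 in intestine and muscle too, scoring each against non-transgenic siblings. To establish normal need, she should delete egl-3 tissue by tissue in daf-28 mutants and look for increased dauers. Checking matters because evidence is thin and labs differ: for unknown reasons, other phenotypes rescue only from particular neurons.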